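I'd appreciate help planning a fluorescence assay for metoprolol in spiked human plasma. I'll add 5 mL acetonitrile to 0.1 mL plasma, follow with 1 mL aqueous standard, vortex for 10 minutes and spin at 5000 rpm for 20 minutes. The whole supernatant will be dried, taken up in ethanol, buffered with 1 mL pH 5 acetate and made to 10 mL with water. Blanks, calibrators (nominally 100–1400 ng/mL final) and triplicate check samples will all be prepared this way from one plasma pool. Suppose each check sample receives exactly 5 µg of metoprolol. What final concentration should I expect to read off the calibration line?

Each check sample receives 5 µg of metoprolol and finishes in 10 mL, so its nominal final concentration is 500 ng/mL, comfortably inside your calibration range. The intermediate volumes don't enter the calculation, because you carry the whole supernatant forward and make up to a fixed volume.

Some drug could remain in the protein pellet or on the tube after drying. For that to bias the result, however, the check samples would have to lose a different fraction from the calibrators. Yours share the same plasma pool, precipitation, drying and redissolving, so the loss is already built into the calibration slope. If recovery were 85%, for example, a check sample would give the fluorescence of 425 ng/mL, but so would the calibrator labelled 500 ng/mL, and the line would still return 500. Any consistent effect of residual plasma on fluorescence cancels in the same way. Nor is there much reason for recovery to vary across this range, since the pellet from 0.1 mL plasma is small and metoprolol is only weakly protein-bound and dissolves readily in these solvents. Small differences between tubes will appear as scatter among your triplicates.

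You should expect to read about 500 ng/mL in the final 10 mL solution, corresponding to an apparent recovery close to 100%.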